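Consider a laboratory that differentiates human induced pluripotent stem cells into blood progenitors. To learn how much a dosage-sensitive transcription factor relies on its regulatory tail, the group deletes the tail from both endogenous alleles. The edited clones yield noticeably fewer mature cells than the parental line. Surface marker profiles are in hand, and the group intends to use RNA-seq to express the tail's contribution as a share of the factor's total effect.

**1. Why might the existing clones give the wrong answer, and what else should be made?**

If the tail helps restrain its own gene, the clones may contain two to three times the normal protein. Quantity then partly makes up for poor activity, even though yield is visibly down. The group should make deletion-over-null (Δ/−) clones at the outset, together with +/− and −/− clones in the same background. In mice, Δ/− would come from crossing Δ/+ with +/−, but here it takes editing. Complete loss can be made inducible if null cells do not survive.

**2. How should the main comparison be chosen and interpreted?**

Before any sequencing, perform intracellular flow cytometry at a shared differentiation stage, using an antibody that binds outside the deletion. Enter geometric mean fluorescence into R = (mutant − null)/(wild type − null). Compare the parental line with whichever of Δ/Δ and Δ/− gives R nearer one. This will usually be Δ/− when homozygotes have at least doubled their protein, whereas unchanged protein makes homozygotes sufficient. After a slight increase, a single copy may supply too little, so add Δ/− versus +/−.

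Differentiate both mutants. Reduced protein and poorer yield in Δ/−, with +/− close to normal, point to compensation, although some readouts may not respond to dose. Any excess remaining in Δ/− could still soften its defect. Elevated mRNA as well as protein suggests feedback without proving it. Because the approach derives from one mouse factor, each new allele needs its own measurement.

**3. When can the result be stated as a share of complete loss?**

This is meaningful only after checking stage. Null cells may stall earlier, which enlarges the denominator with differences in maturity. Sort badly affected cultures using markers that the factor does not control, and compare global expression or chromatin profiles. List genes that change only in nulls separately, as they could reflect either earlier arrest or activity that the tailless protein keeps.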